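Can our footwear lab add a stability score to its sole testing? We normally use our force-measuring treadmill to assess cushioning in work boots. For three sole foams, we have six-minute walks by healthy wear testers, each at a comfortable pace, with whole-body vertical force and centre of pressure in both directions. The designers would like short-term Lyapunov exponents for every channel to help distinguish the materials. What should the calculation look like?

The decision that needs most care is where to fit the slope. Many scripts use the opening half stride or full stride for everything, yet your channels are unlikely to finish rising together.

Expect the steep part to occupy about half to three quarters of a stride for vertical force, and one and a half to two strides for lateral centre of pressure. Fore-aft centre of pressure goes on longest. It cycles once per step, but a guess based on period can be fourfold or more too early. Slow wandering along the belt might explain this, though that is untested. With a one-stride default, you would score foams partly on the plateau in one channel and on an incomplete rise in the others.

I would do this:

1. Cut all recordings to an equal stride count, say 150. Skip filtering and use splines to get 200 points per stride.
2. Build delay vectors separately for each channel, taking the first dip in mutual information as the lag. Five dimensions usually suffice, but verify with false nearest neighbours.
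3. Find each vector's closest match in another cycle, follow the pairs forward, and average their natural log separations. Call this y(t).
4. Plot far enough to see it flatten, especially for fore-aft.
5. Take the total climb, R = max(y) − y(0). Fit between the first times y reaches y(0) + 0.1R and y(0) + 0.9R, and report the slope per stride.
6. Inspect every fit. If gradual creep accounts for most of R, this rule is inappropriate.
7. Compare foams with pace as a covariate, and check that their order holds when you nudge the cutoffs and curve length.

The timings come from limited visual observation, so trust your own plots for boots. You gain a consistent definition, with no guarantee of better repeatability. Include ordinary step or stride slopes if the designers want published benchmarks.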